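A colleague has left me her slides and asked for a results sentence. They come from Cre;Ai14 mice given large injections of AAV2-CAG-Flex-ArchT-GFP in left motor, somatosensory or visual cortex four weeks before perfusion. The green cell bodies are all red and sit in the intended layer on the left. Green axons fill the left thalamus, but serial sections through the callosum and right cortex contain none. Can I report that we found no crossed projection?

I would hesitate if the blank came from Ai14 alone, since a reporter cross can light up a major tract and overlook scattered axons elsewhere. These green axons, though, carry a strong viral membrane label from large injections on one side, and the search covered the destination along with the route. That concern doesn't apply, and I can write up the slides as they are: "No GFP-labeled axons were detected in the corpus callosum or contralateral cortex after large unilateral injections into motor, somatosensory or visual cortex." I'll add the volumes from her records.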